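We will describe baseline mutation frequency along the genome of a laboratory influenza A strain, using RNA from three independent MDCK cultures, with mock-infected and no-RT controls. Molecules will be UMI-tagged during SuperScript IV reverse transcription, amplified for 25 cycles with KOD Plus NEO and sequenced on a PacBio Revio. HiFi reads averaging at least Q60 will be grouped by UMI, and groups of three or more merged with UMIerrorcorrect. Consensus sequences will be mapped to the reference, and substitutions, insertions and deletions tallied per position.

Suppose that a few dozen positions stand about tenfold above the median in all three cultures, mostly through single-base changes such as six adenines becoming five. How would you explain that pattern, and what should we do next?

The obvious reading is that these positions are viral mutation hotspots. They recur in independent cultures, survive stringent filtering and UMI correction, and lie where a viral polymerase could plausibly slip.

However, six adenines becoming five is also the characteristic error of this workflow. Reverse transcriptase slips in homopolymers, and an error made in the first cDNA is inherited by every read carrying that UMI, so consensus preserves it. PCR slippage and PacBio run-length errors favour the same sites and can dominate a three-read family. Q60 is a predicted average across a read and does not guarantee any particular run. Because these errors depend on sequence, they will recur in all three cultures, and they can easily stand tenfold above a low median. Mock and no-RT controls do not measure them.

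Next, process in vitro transcripts of the same sequence through the whole workflow, alongside UMI-tagged plasmid DNA to isolate PCR and sequencing error. The transcripts carry some transcriptional slippage themselves, so they give a conservative background. Compare frequencies position by position, report indels separately by run length, and reanalyse with larger UMI families. Peaks that shrink implicate errors after tagging, although persistent peaks could still come from reverse transcription.

The pattern is most likely dominated by homopolymer error in the measurement. Keep these sites out of the baseline estimate unless they clearly exceed their matched RNA control.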